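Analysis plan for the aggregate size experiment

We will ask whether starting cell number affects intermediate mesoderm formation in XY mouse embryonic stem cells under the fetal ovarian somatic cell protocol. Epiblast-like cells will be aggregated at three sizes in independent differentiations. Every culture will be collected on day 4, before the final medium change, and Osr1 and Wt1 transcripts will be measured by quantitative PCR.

Collection on day 4 precedes the point at which ovarian and testicular recipes diverge. XY cultures continued beyond it become female-like, and obtaining Sertoli-like cells would call for 20 μM IWR1 from that day, with Amh and Foxl2 compared against vehicle on day 8. Our samples have the same history under either recipe, so no WNT inhibitor arm is needed. We will run the protocol unmodified, normalize Osr1 and Wt1 to stable reference genes, and compare aggregate sizes with each independent differentiation as a replicate.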